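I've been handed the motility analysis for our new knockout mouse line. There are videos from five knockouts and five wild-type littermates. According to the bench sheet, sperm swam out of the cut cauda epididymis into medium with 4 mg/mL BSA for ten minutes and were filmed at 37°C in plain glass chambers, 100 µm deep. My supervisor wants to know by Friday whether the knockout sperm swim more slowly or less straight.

Can I take these tracks as free swimming? The case that would worry me is ejaculated mouse sperm, including sperm recovered from the uterus soon after mating. Most of those stick to glass by the head even with BSA around, probably because accessory gland secretions alter their surface. Their tails keep going, so the tracker can report them as motile cells making little progress. For such samples I would need a nonadhesive coating, checked with a fresh ejaculate.

These cells came straight from the cauda, though, and never met those secretions. Albumin normally keeps all but a small minority of epididymal sperm off the glass. The chambers were appropriate, and I have no reason to coat anything or record again.

I'll run the usual analysis with identical settings for both genotypes and my normal glance at the track overlays. For each track I'll take curvilinear velocity (VCL), straight-line velocity (VSL) and linearity, VSL/VCL. Then I'll average within each male and compare genotypes with five animals per group.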